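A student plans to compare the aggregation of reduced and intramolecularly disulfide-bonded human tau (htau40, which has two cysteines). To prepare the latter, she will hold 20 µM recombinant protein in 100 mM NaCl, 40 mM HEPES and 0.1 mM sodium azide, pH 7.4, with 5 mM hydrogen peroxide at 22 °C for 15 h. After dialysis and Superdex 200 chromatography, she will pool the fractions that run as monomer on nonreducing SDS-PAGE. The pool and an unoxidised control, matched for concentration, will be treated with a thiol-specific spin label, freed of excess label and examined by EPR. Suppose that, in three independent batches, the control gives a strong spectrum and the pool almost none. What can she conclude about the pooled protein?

I start with what the measurements exclude. Running as monomer on a nonreducing gel rules out intermolecular disulfides, and failure to label, beside a strongly labelled control, means that both thiols are gone. Burial is a poor explanation in a protein as disordered as tau.

Could the cysteines have become sulfinic or sulfonic acids instead? That would also give an unlabelled monomer, so I need to compare rates. Peroxide first makes a sulfenic acid, which can either meet the other thiol or react with more peroxide. Cys291 and Cys322 lie close together on a flexible chain, at an effective concentration of roughly a millimolar, and sulfenic acids react with thiols orders of magnitude faster than with peroxide. Ring closure should therefore win comfortably over 5 mM peroxide. The long incubation adds little risk, because the disulfide, once formed, is quite resistant. Overoxidation would have to dominate to overturn the assignment, and I expect only a minor fraction.

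I also wonder about methionine, which this exposure could substantially convert to sulfoxide. That leaves the cysteine assignment untouched, although it could affect aggregation. A peroxide-treated sample subsequently reduced with DTT would be a useful comparator in that later experiment, since it would retain the sulfoxides.

I think she can conclude that the pool is predominantly monomeric tau with an intramolecular Cys291–Cys322 disulfide and very little free thiol, without claiming that this is its only modification.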